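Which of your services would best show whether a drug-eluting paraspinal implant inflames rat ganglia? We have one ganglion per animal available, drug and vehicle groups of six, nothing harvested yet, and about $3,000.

Immunofluorescence on sections is the best fit. With one ganglion per rat, it gives you several readouts and separates inflammation among neurons from reaction in the capsule. I'd stain for Iba1 and CD68 (macrophages), GFAP (satellite glial activation) and ATF3 (neuronal injury).

Take the ganglion nearest the implant, at the same level throughout, around day 7. Perfuse with 4% paraformaldehyde, postfix for 2 to 4 hours and cryoprotect in 30% sucrose. Analyse four spaced 12 µm sections per stain, blinded.

If possible, add five or six shams with identical surgery but no implant, since drug versus vehicle won't reveal inflammation from the implant itself. Vehicle-soaked collagen sponges can recruit macrophages to nearby ganglia, and your carrier might too. Without shams, you can't attribute macrophages in both groups to surgery, even if ATF3 is raised.

Twelve ganglia may fit $3,000, but get a quote including shams and analysis, and drop GFAP first if needed. qPCR is better if cytokines are your main question, though it consumes the ganglion.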